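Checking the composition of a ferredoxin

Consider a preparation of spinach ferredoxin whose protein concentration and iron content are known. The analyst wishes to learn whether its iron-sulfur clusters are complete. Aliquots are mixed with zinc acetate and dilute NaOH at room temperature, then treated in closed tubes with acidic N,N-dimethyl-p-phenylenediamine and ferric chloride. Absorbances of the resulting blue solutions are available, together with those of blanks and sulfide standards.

Such readings arise when the clusters break apart and their inorganic sulfide is converted to methylene blue. A different situation occurs when covalently bound protein sulfur must be liberated by hot alkali. That requires prolonged heating with zinc present, and ascorbate should be omitted because it can sharply diminish recovery. Cluster sulfide needs no such digestion, so the conventional room-temperature procedure is appropriate. Subtract the blank, convert absorbance to moles of sulfide using the standards, and divide by moles of protein. Intact spinach ferredoxin contains two sulfides per molecule, matching its two irons.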